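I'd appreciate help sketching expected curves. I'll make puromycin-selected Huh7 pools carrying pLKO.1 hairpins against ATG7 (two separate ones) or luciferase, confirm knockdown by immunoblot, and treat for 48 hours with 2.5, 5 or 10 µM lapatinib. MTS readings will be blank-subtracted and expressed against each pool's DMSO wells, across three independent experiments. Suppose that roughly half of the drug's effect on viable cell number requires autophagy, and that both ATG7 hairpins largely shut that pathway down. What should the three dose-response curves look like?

MTS was developed for proliferating cultured cells and assumes that reducing activity per cell stays reasonably constant. Subconfluent Huh7 cells suit it well. ATG7 loss could alter basal metabolism, but normalising each pool to its own DMSO wells removes that difference. Lapatinib may also lower activity per cell, although this would have to differ between pools by tens of percent to erase the expected separation, and nothing here suggests that.

Transduction, puromycin selection or hairpin expression could alter drug sensitivity. However, the luciferase pool undergoes all three, so these effects are shared and cannot readily explain protection by two separate ATG7 hairpins.

All three curves should therefore start at 100% and fall with dose, with the luciferase curve falling furthest and the two ATG7 curves lying close together, about halfway between it and 100%. As a rough illustration, if luciferase gives 80%, 60% and 30% at 2.5, 5 and 10 µM, both ATG7 pools should give about 90%, 80% and 65%, or slightly less if some autophagy remains. The sketch should show a partial rescue, with the gap widening as the drug's effect grows and the remaining decline reflecting autophagy-independent action.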